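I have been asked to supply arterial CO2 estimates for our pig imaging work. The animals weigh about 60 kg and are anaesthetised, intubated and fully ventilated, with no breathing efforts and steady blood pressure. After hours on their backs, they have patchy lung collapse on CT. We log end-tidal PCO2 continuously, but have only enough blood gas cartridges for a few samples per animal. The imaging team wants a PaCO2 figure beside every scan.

My first thought is to copy the end-tidal log, but that will read low. Adding a constant is doubtful too, because the gap tends to widen with lung impairment and hypercapnia.

Could I treat it as fixed dilution by dead space? That would imply that the gap survives a pause. Yet in ventilated adult humans, even with non-severe acute respiratory distress syndrome, a long inspiratory hold followed by a long expiration removes essentially the whole average gap. Gas probably mixes and moves towards venous PCO2, collapsed units reopen, and slow units get time to empty. So I should change the breath I measure. Lengthening expiration alone seems to do only part of the job.

Here is what I will propose to our veterinarian.

1. I will confirm that the pig is stable, passive and able to tolerate a pause, then note its ordinary end-tidal value.
2. Just before measuring, I will set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration. Oxygen stays unchanged.
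3. I will hold at end-inspiration for 10 seconds.
4. I will read PCO2 at the end of the first exhalation, checking for a plateau and inspecting the flow trace for efforts, which can lower the value.
5. I will restore the settings. I won't average immediate repeats, since one hold may affect the next.

In people, this reads about 1–2 mm Hg above PaCO2, with a standard deviation near 3. Even that evidence is thin, and I cannot assume that it transfers to pigs. The cartridges should therefore go on arterial samples drawn just before holds. For ordinary and post-hold readings, I will calculate the mean difference from blood ±1.96 standard deviations, allowing for repeats within animals, and judge bias and scatter separately. Any scan needing tight CO2 control still needs blood.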